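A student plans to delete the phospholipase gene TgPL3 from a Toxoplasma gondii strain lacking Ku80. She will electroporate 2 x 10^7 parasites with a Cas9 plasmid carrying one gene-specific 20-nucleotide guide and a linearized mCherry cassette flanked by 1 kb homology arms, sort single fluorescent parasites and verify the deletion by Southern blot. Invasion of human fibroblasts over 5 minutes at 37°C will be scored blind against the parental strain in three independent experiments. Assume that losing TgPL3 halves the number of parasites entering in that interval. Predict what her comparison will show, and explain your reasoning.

The main thing that could separate her result from the true effect of TgPL3 loss is another change carried by the chosen clone, and an off-target Cas9 cut is the obvious candidate. To mislead her, that cut would have to occur, be repaired as a viable mutation and alter invasion substantially. A well-chosen 20-nucleotide guide has few close matches in a genome of about 65 Mb. Also, parasites lacking Ku80 are very poor at non-homologous end joining, so a stray break without a matching template tends to kill the parasite instead of leaving a mutation. The same defect strongly favours integration of her cassette through its homology arms, and the Southern blot will confirm the replacement. An off-target explanation is therefore unlikely.

You might also wonder whether a parasite that invades poorly could be recovered at all, or would compensate while the clone expands. Halving entry over five minutes is a fairly mild handicap in routine culture, where parasites have much longer to get in, and single-cell sorting removes competition from unedited parasites. She should be able to obtain clones, and there is little reason to expect a suppressor to take over within the first few passages.

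I would expect the knockout to show about 50% of parental invasion, given equal inputs of similarly fresh parasites. For example, 40 intracellular parental parasites per field would correspond to about 20 for the knockout. The short pulse suits this comparison because it leaves little time for slower parasites to catch up and none for replication to affect the count. Restoring TgPL3 would be the usual formal confirmation, and should bring invasion back to the parental level.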